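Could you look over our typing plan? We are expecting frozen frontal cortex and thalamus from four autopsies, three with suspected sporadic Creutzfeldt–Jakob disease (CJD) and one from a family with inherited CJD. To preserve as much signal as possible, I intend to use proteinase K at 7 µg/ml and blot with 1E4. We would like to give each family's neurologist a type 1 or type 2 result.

The band that 1E4 shows in type 1 brain depends on the protease dose. It lies near 19 kDa at 5–10 µg/ml, whereas the familiar 21 kDa band dominates above 25 µg/ml. A protease-sensitive inherited CJD also gives the lower band after light digestion. Your protocol could therefore produce false type 2 reports in either kind of case, and I would revise it as follows.

1. Above all, raise the proteinase K to 50 µg/ml, and incubate for one hour at 37 °C.
2. Run companion blots with 1E4 and 3F4, each carrying both reference types and non-CJD brain at matched load and exposure.
3. Proceed only if the type 1 reference is at 21 kDa, the type 2 reference is at 19 kDa and the negative lane is clear.
4. Match each specimen's dominant unglycosylated band to a reference.

Should a specimen lose all signal, don't tell the neurologist that prion disease is excluded. Give no type, and look for abnormal protein with a 3F4 histoblot of frozen sections, using thermolysin at 150 µg/ml and 70 °C for an hour, beside non-CJD tissue.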